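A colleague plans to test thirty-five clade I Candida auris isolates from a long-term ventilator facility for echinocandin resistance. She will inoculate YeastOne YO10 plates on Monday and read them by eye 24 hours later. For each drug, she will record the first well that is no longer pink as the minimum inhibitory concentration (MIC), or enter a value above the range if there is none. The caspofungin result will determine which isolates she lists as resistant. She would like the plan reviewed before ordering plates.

The plate setup can stay, but caspofungin color should not determine the list. She should expect around a third of her FKS1 wild types to give a solid pink row, which she would wrongly enter as above 8 mg/L. Isolates from one facility may be clonal, and in some clonal groups the fraction is higher. Actual mutants give solid pink rows as well, so the pattern alone settles nothing.

Two changes are needed. First, for a solid pink caspofungin row, she should disregard color and find the lowest concentration at which growth falls to about half that in the drug-free well. This removes most false resistance. She should state when she has used this subjective, off-label reading.

Second, she should judge all thirty-five isolates on anidulafungin and micafungin too, flagging a possible mutant when either color MIC is greater than 0.25 mg/L. This picks up mutants that the usual cutoffs miss, while flagging few wild types.

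Her original rule is right for those two drugs even if their rows are wholly pink. It is also right for caspofungin rows that turn purple or blue, including those that revert to pink at the top.

She can treat solid pink as a probable artifact, and record the growth MIC, when that value is 0.5 mg/L or lower and nothing is flagged. She should retain resistance when growth is unreduced and the other MICs are high. Gradient strips or FKS1 sequencing are worth considering for discordant results, either companion drug at 0.5 mg/L, and residents previously given an echinocandin or failing to respond.

These changes haven't been shown to work equally well in every laboratory. She and a second reader should apply them blind to sequenced wild types and mutants, with solid pink examples of each. If both clear most of those wild types and miss no mutant, she should go ahead. If not, she should send every solid pink isolate for confirmation.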